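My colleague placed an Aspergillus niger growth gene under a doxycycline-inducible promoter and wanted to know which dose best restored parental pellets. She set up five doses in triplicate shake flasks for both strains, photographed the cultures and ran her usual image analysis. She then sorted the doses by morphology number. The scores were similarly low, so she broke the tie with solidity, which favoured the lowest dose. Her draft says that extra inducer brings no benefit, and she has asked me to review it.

The conclusion does not yet follow. Morphology number is 2√A × S / (√π × D × AR), where A is area, S solidity, D maximum diameter and AR aspect ratio. For oval pellets it reduces to about (S/AR)^1.5, so it ignores size and stays level whenever S and AR decline in proportion.

Partial rescue can do exactly this. A pellet covered in stunted hyphae is fairly smooth, whereas one regaining normal hyphae in patches is ragged, even as it grows larger and rounder. Her tiebreak may have rewarded the sickest culture. I would ask her to redo the analysis as follows.

First, she should draw separate dose plots for diameter, area, aspect ratio, solidity and morphology number, showing each flask and the parent. Aspect ratio and solidity falling together would explain the level score.

Second, she should set area cutoffs for debris, dispersed mycelium and pellets by viewing the outlined images, then compute the pelleted percentage as 100 × pellet area / total fungal area. Mats can pass for pellets and need diluting or excluding.

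Third, she should find each measurement's gap from the parent at that dose and compare adjacent doses, with intervals that treat the flask as the replicate.

Fourth, wherever the measurements disagree, she must put pellet edges under the microscope. Healthy outgrowth, damage and faulty segmentation all reduce solidity. This check matters most, because the patchy regrowth account rests on visual inspection for a single gene and may not hold for hers.

Fifth, she should rank on the gaps in diameter, aspect ratio and pelleted percentage. Area adds little to diameter, and solidity belongs only if the images show it tracking recovery. The draft should mention ties, conflicts and any persistent elongation.

Finally, she should see whether hyphal length and length per branch in young hyphae on agar support the new order.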